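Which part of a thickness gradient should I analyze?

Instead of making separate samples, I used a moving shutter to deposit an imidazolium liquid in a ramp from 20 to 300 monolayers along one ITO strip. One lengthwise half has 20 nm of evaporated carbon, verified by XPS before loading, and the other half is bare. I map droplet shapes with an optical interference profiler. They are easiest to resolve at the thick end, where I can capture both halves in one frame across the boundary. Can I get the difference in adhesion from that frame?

A quick answer from that frame could credit carbon with droplets that are actually on ITO. Ionic liquids can displace a coating like yours, with openings likely by about 200 monolayers and by around 100 for a short-chain triflate. Your XPS cannot vouch for what happened afterward. The boundary adds trouble because liquid can creep under the carbon there, and droplets on adjacent bare ITO can be enlarged. Damage probably makes the surfaces look too similar, by an unknown amount, and an optical profiler can miss small openings.

1. Convert position to dose. One monolayer is h = [M/(N_A ρ)]^(1/3), usually 0.7–0.8 nm, using molar mass M, Avogadro's constant N_A, and density ρ. Mark 25, 50, 100, 150, and 200 monolayers.

2. Give a separate bare strip the same ramp, and retain undosed coated and bare references.

3. Most importantly, examine the dosed carbon at each mark by SEM at 20,000–100,000×. Search gaps and pinholes for ITO grain texture, shrunken carbon, and very small droplets among big ones.

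4. Check doubtful spots by AFM for steps of about 20 nm. Indium reappearing in XPS strengthens the case, but overlying liquid can suppress it.

5. Reject damaged stretches and the boundary. Compare intact carbon with the separate control at equal dose, trying 50–100 monolayers if the images allow. Use AFM if those droplets are too small for your optics.

6. Calculate adhesion there as W = γ(1 + cos θ), with surface tension γ and contact angle θ. If everything is damaged, report apparent angles on an altered surface and make a lower ramp first.

7. Read the whole gradient and compare roughness. Droplets that follow a continuous film may rest on a wetting layer, so they need not signal poor affinity.

The dose guidance comes mostly from qualitative microscopy, so locate the onset again whenever you change the liquid or coating process.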